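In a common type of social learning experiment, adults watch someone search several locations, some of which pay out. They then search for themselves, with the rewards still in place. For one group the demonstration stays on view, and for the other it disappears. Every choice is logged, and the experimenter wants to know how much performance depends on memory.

Calling the whole group difference forgetting can overstate memory's role. Suppose a demonstration contains m failures. If everyone repeats each through forgetting with probability q, repeated failures average qm. Now suppose hiding prompts a fraction q to copy everything while the rest choose perfectly. The average is again qm, yet those copiers retained every location.

Only individual choices separate these cases. Classify as copiers those who reproduce at least half of the demonstrations containing failures exactly. Compare their prevalence between groups, and describe the gap with and without them before attributing it to memory.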